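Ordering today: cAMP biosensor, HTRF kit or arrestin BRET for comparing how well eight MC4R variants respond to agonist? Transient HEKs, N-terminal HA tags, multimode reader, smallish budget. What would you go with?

I'd order a live-cell cAMP biosensor, such as GloSensor-22F, assuming your reader does luminescence. MC4R couples mainly to Gs, the sensor is easy to cotransfect, and once you have the plasmid your main running cost is luciferin. That matters with full curves for eight variants plus wild type. Order the substrate, white 96-well plates, alpha-MSH and an anti-HA antibody with it.

Start with about 50 ng of sensor and 5 to 10 ng of receptor DNA per well. Titrate wild type first and use the lowest amount that gives a solid response, because overexpression can hide partial defects. After 24 to 48 hours, equilibrate with substrate in CO2-independent medium for about two hours at room temperature, take a baseline, add agonist and read for 20 to 30 minutes. Use eight to ten alpha-MSH concentrations from roughly 10 pM to 10 µM, diluted with 0.1% BSA. I'd leave out IBMX unless the signal is weak.

Put wild type and empty vector on every plate, and include 10 µM forskolin wells for each construct to check sensor expression. Compare basal signal, EC50 and maximum response across at least three independent transfections. Use the HA tags for a parallel surface ELISA on unpermeabilized cells, since many MC4R variants are retained inside the cell and would otherwise look like signaling failures. Permeabilized wells will distinguish retention from poor expression. Keep the ELISA wells unstimulated, because agonist drives internalization. Report each variant's overall response, surface level and response relative to wild type at matched surface expression. Get that match from a wild-type DNA titration, since cAMP responses saturate and simply dividing by surface signal can mislead.

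HTRF is the better choice if you need absolute cAMP concentrations or cotransfection proves too variable, but it needs a compatible TR-FRET reader and costs more per well. Arrestin BRET is worth adding later if you're interested in bias or gain of function, or if a disease-associated variant looks normal for cAMP, though it usually means new fusion constructs and more optimization.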